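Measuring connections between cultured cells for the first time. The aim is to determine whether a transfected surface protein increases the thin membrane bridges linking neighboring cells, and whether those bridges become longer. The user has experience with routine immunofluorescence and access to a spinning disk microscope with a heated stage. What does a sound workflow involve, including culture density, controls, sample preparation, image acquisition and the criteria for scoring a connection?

Start with live imaging, since thin bridges often break during fixation and washing. Your spinning disk is well suited to this.

1. Seed on coated glass-bottom dishes for 50 to 60% confluence at imaging. Pilot two or three densities, then match density across groups, because cell spacing affects both bridge number and length.
2. Cotransfect a membrane marker such as GFP-CAAX with your protein, empty vector or an unrelated surface protein. Include an inactive mutant if available, and confirm surface expression by staining fixed, unpermeabilized cells. Use a red fusion of your protein in a pilot to check that the marker shows every strand the protein does, since some labels fill thin induced tubules poorly. If it misses some, trace the fusion and give the control protein the same tag.
3. Image 24 to 48 hours later at 37°C, with CO2 or HEPES-buffered medium. Use a 60x or 100x objective, low laser power and 0.3 to 0.5 µm steps through the whole cell height. Choose fields without looking at bridges.
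4. Define a connection beforehand as a continuous strand joining two cells, under 1 µm wide, at least 5 µm long and suspended above the glass. Check this in individual slices, since projections hide height. Score strands lying on the glass separately, and exclude cytokinetic bridges with a midbody.
5. Score blinded files in Fiji. Report the fraction of neighboring pairs connected, using a fixed distance such as 50 µm, and bridges per transfected cell. Trace lengths in 3D with SNT and record the gap between cell bodies, since cells that move apart can have longer bridges for that reason alone.
6. Aim for about 100 cells per condition in each of at least three independent experiments, and run statistics on the experiment means.

If live imaging is impractical, fix for 15 minutes in warm 4% formaldehyde with 0.05 to 0.1% glutaraldehyde, quench, and stain with WGA and phalloidin, checking these against the fusion too. Pipette against the wall and image in buffer without mounting. A parallel tubulin stain helps identify division remnants.

Call the structures membrane bridges unless you also demonstrate transfer between cells, which is the evidence expected for tunneling nanotubes.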